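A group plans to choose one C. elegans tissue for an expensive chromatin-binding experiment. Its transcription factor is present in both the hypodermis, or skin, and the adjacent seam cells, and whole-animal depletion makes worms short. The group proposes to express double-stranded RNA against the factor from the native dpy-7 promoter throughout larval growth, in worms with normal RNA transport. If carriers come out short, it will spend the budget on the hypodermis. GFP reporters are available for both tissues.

Question 1. Would short carriers justify that spending?

They would not. Native dpy-7 is weakly expressed in dividing seam cells, so shortening could originate in either tissue. The group should drive its hairpin RNA with the hypodermis-only variant dpy-7syn1.

Question 2. Must it also disable RNA transport?

It should start with transport intact. In C. elegans, hypodermal GFP is strongly silenced by a locally made hairpin while neighboring scm::GFP remains visibly bright. Because evidence on spread varies by laboratory, the group should try a GFP hairpin against both reporters, comparing red-marked carriers with non-carrier siblings at matched stage and unsaturated exposure. Unsilenced skin calls for new lines. Dimming of both tissues calls for a retest in import-defective sid-1 mutants. Recovery of the seam alone favors using that background, whereas no recovery calls for verifying the promoter or lowering the dose.

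Question 3. What result should release the money?

A spared reporter is no guarantee of a spared endogenous gene. The group should count the factor's transcripts by single-molecule fluorescence in situ hybridization. If short carriers have lost them from the skin and kept normal numbers in the seam, it should profile the hypodermis.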